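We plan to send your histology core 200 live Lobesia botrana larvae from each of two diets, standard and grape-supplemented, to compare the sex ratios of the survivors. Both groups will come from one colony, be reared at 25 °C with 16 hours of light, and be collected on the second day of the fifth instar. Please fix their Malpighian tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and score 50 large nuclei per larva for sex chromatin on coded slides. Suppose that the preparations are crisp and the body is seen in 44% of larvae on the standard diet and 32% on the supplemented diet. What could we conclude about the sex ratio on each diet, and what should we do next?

What does the body actually mark? In most moths it is the W chromosome, amplified in polyploid nuclei, so I would normally read positive larvae as female and negative larvae as male. That would give 44% and 32% females.

But could diet change the marker without changing the sex? A visible body requires many W copies to stay condensed and clustered, which can vary with ploidy, development and transcriptional activity. Malpighian tubules process dietary compounds, so grape supplementation might disperse the body in some females, making them look male. Do crisp preparations, coding and 50 nuclei exclude that? They address poor staining, observer bias and occasional negative nuclei, but not a response throughout the tissue. The shared colony and matched stage do make inherited W variants and age unlikely explanations.

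Could it be chance? The standard error of the difference is √(0.44 × 0.56/200 + 0.32 × 0.68/200) ≈ 0.048, and (0.44 − 0.32)/0.048 = 2.5. That is moderate evidence if the larvae are independent, and weaker if they shared a few containers.

Could females really be missing? Yes, they might die more often on grape, or develop more slowly and be missed if collection stopped early. Sex is set at fertilization, so larval diet cannot alter the starting ratio. Yet missing females and females lacking a visible body would produce the same counts.

What would separate them? I need a sign of sex independent of chromatin, and fifth-instar males have testes recognizable on dissection.

I would therefore conclude only that fewer supplemented larvae show the body. Next, I would sex larvae from replicate containers of both diets by their gonads, then score the same individuals' tubules blind. Females without bodies would expose a marker effect, while agreement and a repeated deficit would establish a shift among survivors. I lean toward a real shift, but not confidently enough to report these percentages as sex ratios before that comparison.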